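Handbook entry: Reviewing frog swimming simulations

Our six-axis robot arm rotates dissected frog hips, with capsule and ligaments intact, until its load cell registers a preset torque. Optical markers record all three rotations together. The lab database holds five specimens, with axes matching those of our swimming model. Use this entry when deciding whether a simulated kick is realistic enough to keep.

1. Keep kicks that modestly overshoot the database, because living joints can exceed even carefully measured cadaver limits.
2. Compare the overshoot with differences among specimens, which can reach tens of degrees. A comparable overshoot, even 20°, cannot alone exclude a kick. Evidence is too thin for a fixed allowance.
3. Check against X-ray video of swimming frogs, since that shows the poses actually used. Until then, label the kick unconfirmed.
4. Reject bone overlap, dislocation or overshoot far beyond plausible variation, because uncertain limits cannot explain these.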